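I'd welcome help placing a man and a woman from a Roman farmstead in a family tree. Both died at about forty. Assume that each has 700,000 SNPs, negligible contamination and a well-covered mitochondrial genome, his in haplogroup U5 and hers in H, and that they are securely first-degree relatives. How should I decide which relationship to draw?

Sparse data are the usual worry, but 700,000 SNPs each is plenty for establishing the degree.

Choosing among first-degree relationships can go wrong when one overall estimate must decide, since nothing then exposes its error. Even with good coverage, lcMLkin's estimate of unshared DNA can make parent and child look like siblings, which is why ambiguous pairs need their sharing traced along the chromosomes.

That trap requires siblinghood to be possible, and your mitochondrial results remove it. A brother and sister would carry their mother's haplogroup, and a mother and son would match too. Use ordinary elimination by sex and maternal lineage, with no segment analysis. Draw him as the father and her as his daughter, whatever their ages at death.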